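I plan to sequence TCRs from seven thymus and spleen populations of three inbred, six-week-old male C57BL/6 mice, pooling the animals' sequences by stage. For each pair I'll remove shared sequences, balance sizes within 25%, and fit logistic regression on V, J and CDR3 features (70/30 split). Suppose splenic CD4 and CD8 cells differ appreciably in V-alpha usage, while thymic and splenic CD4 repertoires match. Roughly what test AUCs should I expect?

Logistic regression scores individual sequences, so its AUC reflects how much the populations' feature distributions overlap. CD4 and CD8 cells use largely the same V-alpha segments at different frequencies, which permits only partial separation. Pooling could blur this if the animals differed greatly, but yours share MHC, receptor loci, age and sex, and each contributes to both classes. Their individual clones will differ, while the gene usage and CDR3 composition the model learns should be very similar.

Expect a test AUC of roughly 0.65 to 0.75 for splenic CD4 versus CD8 using alpha-chain features, depending on the size of the skew, and about 0.5 for thymic versus splenic CD4.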